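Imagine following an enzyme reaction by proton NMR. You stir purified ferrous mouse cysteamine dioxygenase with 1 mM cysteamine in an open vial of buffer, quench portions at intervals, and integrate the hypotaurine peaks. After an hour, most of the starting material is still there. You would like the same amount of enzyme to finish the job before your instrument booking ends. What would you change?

How fast those peaks grow depends strongly on glycerol. Make the reaction 55% glycerol by volume, keep it gently aerated, and expect dilute cysteamine to react up to about seven times faster. You might expect a thick solvent to hinder catalysis, but glycerol apparently encourages the productive, two-point attachment of cysteamine to iron. A few percent achieves little, while sucrose, PEG-200 and albumin actually inhibit. Support for this is still slim, so run a plain-buffer vial and enzyme-free controls alongside. Afterward, hold glycerol constant across any time courses you compare.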